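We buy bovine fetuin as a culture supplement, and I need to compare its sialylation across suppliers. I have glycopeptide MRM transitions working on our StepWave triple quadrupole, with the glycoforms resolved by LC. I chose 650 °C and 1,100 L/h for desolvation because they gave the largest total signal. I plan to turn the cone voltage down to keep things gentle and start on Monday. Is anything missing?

Turning down the cone is customary, but it can leave sialic acid loss untouched, because the damage may occur as droplets dry. Even a flat cone ramp proves little.

At a sialylated glycopeptide's retention time, measure its area P and the area D of its counterpart with one less sialic acid. Run factorial combinations of lower temperature, gas flow and capillary voltage, expecting most from heat and gas. Choose settings that minimize D/(D + P) while preserving enough parent signal. This behavior is not established for every peptide, so screen cone and offset against that ratio too.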